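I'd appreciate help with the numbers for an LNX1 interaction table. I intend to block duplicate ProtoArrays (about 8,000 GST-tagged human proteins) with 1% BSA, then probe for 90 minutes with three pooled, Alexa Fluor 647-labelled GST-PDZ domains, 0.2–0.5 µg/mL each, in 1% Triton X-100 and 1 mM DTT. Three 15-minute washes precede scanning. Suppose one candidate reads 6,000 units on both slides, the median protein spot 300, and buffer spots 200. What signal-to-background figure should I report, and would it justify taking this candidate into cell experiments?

The scanner measures dye, which travels on both the GST and PDZ portions of each probe. Since GST dimerises and the printed proteins also carry it, probe could be retained through the tag. However, that route is available across the array, and the median protein spot is only 100 units above buffer, against 5,800 for the candidate. General tag pairing would need to be about 58 times stronger at this spot, which heavier printing alone is unlikely to achieve. A candidate that itself binds GST or the dye remains possible, though less likely, and duplicate slides would reproduce that binding.

Probe is then lost during 45 minutes of washing. PDZ interactions often dissociate quickly, so weak partners may disappear, while dimeric probes binding densely printed protein are preferentially retained. This can cause missed partners and prevents reading intensity as affinity, but it does not undermine the binding that survived. Because the probes were pooled, the final signal also cannot identify which domain bound.

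The figure to report is 20-fold over the median protein spot (6,000/300), with the raw values and denominator stated. This is more appropriate than 30-fold over buffer, while the buffer-subtracted ratio of 58 rests on a small, unstable denominator. The result justifies taking the candidate forward as an in vitro hit for the LNX1 PDZ pool. A quick binding test with each domain separately and labelled GST alone would assign the interaction and check the tag, followed by co-immunoprecipitation with full-length LNX1 in cells.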